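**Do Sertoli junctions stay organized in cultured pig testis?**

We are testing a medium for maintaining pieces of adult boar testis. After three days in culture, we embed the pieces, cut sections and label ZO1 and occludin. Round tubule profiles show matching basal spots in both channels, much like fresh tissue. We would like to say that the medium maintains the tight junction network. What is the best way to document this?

**Best answer**

Pull out lengths of tubule, stain them whole and look down on their surface. Sertoli junctions form something like a net wrapped inside the wall. Slice across a net and you get spots whether or not it is torn. Both proteins can remain together in the torn pieces, so matching spots cannot establish even gross organization.

Run fresh and cultured tissue side by side. Remove any tunica, tease the tubules apart in PBS and give them 5 minutes in 1 mg/ml collagenase at room temperature. Wash, then fix at 4°C for 5 hours using 1% paraformaldehyde in PBS plus 2 mM CaCl₂. Wash again and permeabilize for 25 minutes with 0.25% Triton X-100 and 0.05% Tween 20 in PBS.

After another wash, block for 1–2 hours with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS. Label ZO1 overnight at 4°C, ideally adding WT1 to identify Sertoli nuclei. Wash, apply secondary antibodies for 1–2 hours, wash and mount.

The imaging matters most. Take a confocal stack through the junctional layer facing the objective, and make a maximum-intensity projection of that layer alone. Including the back of the tubule could paint over holes. A maintained network draws joined lines around the cells, while a disrupted one leaves isolated dashes. Cover several regions per boar to allow for stage differences. You can tally the proportion of cells with complete outlines per animal and condition, though this score is unvalidated and may miss subtle damage.

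The recipe is for mouse ZO1, so your fresh tissue must show a connected net before you interpret anything. Validate occludin separately, and remember that germ cell loss in culture could affect the pattern.

Keep some pieces for claudin-11, claudin-3 and JAM1 sections. Membrane contacts require electron microscopy, and sealing requires a separate tracer test with sulfo-NHS-LC-biotin.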